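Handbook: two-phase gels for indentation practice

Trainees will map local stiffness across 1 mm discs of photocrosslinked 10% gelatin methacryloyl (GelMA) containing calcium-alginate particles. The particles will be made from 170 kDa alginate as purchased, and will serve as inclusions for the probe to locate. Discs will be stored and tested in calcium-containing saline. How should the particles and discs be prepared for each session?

Chain length becomes a concern when alginate must be washed out. In thin GelMA discs, the 170 kDa grade leaves residue after two days in citrate, with differences between labs that call for a labeled-alginate check. These inclusions are meant to stay.

1. Use the alginate as purchased, because nothing has to escape the disc.
2. Mix the particles evenly into the GelMA and photocrosslink, so that they are fixed in place.
3. Store the discs in the calcium-containing saline, which keeps the inclusions gelled, and map them as usual.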